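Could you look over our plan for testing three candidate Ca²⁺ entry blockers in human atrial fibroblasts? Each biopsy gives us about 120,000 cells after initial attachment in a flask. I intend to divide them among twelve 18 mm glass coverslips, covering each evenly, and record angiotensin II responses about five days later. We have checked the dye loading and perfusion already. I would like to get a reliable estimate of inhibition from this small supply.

Keep your 10,000 cells per coverslip, but grow them in a much smaller spot. Even coverage gives only about 40 cells/mm². At such low densities, adult mouse cardiac fibroblasts turn myofibroblast-like, with diminished release and little or no entry. If yours do likewise, you will have nothing to block.

1. Suspend the cells at 1,000 per µL and set 10 µL on dry glass, no more than 6 mm across. Aim for over 300 attached cells/mm².
2. Let them settle for one to two hours in a humidified incubator, then gently top up with 1–2 mL.
3. Substitute 0.01% bovine serum albumin for serum at least a day ahead, and record from the spot's interior.
4. Devote the first biopsy to a range of densities, because the mouse evidence is thin and may not transfer. Stain for α-smooth muscle actin, and test 100 nM angiotensin II without Ca²⁺, followed by 2 mM Ca²⁺.
5. Start testing blockers once vehicle controls show clear entry, keeping nuclear counts and culture age comparable across treatments.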